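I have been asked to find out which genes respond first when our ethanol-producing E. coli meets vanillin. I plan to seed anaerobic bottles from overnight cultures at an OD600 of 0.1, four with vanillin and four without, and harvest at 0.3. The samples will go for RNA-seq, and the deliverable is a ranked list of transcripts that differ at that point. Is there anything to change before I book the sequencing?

Going from 0.1 to 0.3 is threefold growth, or about 1.6 doublings, so a third of the harvested biomass will date from the overnights. That would matter if I were comparing RNA with protein. Most proteins are lost mainly by dilution, and this early in such cultures, aromatic inhibitors raise frmA and sulfur assimilation transcripts while the proteins barely differ, most likely because the control brought a supply with it. For that comparison I would save both inocula and harvest again after more than fivefold growth.

But my deliverable is a list of transcripts. Bacterial mRNA turns over in minutes, so the messages I extract will reflect what the cells are doing in these bottles. Leftover protein does not enter the read counts, and an early harvest suits a question about early responses.

The ordinary precautions are enough. I will stabilize the RNA immediately, process treated and untreated samples together, and test for differential expression with false discovery rate control. I am booking the sequencing for the single harvest at 0.3.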